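A fish vaccine researcher would naturally assume that a bacterium lethal by injection will also sicken fish dipped in it. Young kingfish, however, often withstand a brief bath unless they have a small cut. Their apparent resistance probably reflects poor passage through skin and mucus.

An insect anatomist might equally assume that a gland whose cavity never takes up lipid stain contains no lipid. In some species, piercing the wall lets dye in and exposes it. Each observer risks drawing a conclusion about the interior from a property of the covering.

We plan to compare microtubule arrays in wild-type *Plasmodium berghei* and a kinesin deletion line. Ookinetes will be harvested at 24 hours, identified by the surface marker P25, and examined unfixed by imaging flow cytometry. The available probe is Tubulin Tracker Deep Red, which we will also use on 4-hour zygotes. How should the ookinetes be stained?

Again the target lies beneath a covering, and success in another specimen says little about whether this one can be crossed. The zygote is like a gland that stains readily. The mature ookinete can behave like the sealed gland or unbroken skin, giving almost no signal despite having about 60 microtubules. Both lines would then look defective, concealing any real difference.

The counterpart of the cut is a brief chemical permeabilization. Disperse the ookinetes through a 26-gauge needle, treat with 250 µg/mL lysophosphatidylcholine for 2 minutes, and wash. Stain with the probe at 1:2000, together with anti-P25, for 45 minutes at room temperature. Because findings vary among laboratories, reserve untreated wild-type cells to verify that the step helps in yours.

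Unlike a cut made in each specimen, this treatment works on only part of the population. Select ookinetes by P25 and shape, record the proportion labelled in each line, and compare those cells. Confirm any apparent mutant defect by fixed-cell immunofluorescence or electron microscopy.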